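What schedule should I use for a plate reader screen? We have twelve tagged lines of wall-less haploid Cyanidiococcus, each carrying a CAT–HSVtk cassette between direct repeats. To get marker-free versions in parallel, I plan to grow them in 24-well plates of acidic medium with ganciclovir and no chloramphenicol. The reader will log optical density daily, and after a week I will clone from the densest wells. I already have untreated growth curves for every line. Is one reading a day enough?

**Best answer:** Daily readings are plenty, but change the drug. Although ganciclovir is effective in *Galdieria*, it hardly slows *Cyanidiococcus* expressing this fusion. Your densest wells would be full of cells that still have the marker.

Fill the treatment wells with chloramphenicol-free medium plus 10 µg/mL floxuridine (5-fluoro-2′-deoxyuridine). HSVtk phosphorylates this compound into a lethal thymidylate synthase inhibitor. Give each line an untreated well, and put treated and untreated wild type on each plate. The dose and timing are known from a single background, so check 5, 10 and 20 µg/mL in your setup.

Treat the one-week reading as a check on killing. Choose a dose at which most marker-bearing cells die and wild type lives. Look under a microscope too, because dead cells scatter light. If all doses merely slow growth, try another HSVtk substrate.

Limit evaporation and keep reading, since recombinants should appear at roughly three weeks. Clone from those wells, then rule out HSVtk mutants using flanking PCR, cassette-specific PCR and a chloramphenicol sensitivity test.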